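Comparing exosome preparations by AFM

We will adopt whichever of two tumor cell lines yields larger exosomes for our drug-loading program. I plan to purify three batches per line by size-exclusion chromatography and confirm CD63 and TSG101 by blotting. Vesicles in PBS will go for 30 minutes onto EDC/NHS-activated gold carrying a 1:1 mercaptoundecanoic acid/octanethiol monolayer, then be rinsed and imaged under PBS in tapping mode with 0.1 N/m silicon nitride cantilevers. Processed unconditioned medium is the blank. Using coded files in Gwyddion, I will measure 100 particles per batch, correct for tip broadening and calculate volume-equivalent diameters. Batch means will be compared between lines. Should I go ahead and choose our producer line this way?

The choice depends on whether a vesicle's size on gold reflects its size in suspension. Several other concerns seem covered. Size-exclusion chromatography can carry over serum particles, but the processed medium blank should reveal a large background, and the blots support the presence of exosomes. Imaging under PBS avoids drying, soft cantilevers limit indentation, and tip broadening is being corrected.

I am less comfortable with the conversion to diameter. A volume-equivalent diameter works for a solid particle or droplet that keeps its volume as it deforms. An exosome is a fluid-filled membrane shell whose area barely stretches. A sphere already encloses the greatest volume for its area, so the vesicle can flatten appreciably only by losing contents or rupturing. Is this surface likely to pull hard enough for that to happen? Activated esters can fasten membrane proteins at many points, and half the monolayer is octanethiol, which offers hydrophobic contacts that can disturb a bilayer. Over 30 minutes, both could draw a vesicle flat. Large or soft vesicles are probably the most vulnerable, leaving shrunken particles, fragments and small survivors to be measured. No geometric correction can recover lost contents or vesicles that never enter the count.

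The ranking might hold if both lines suffered equally, but their sizes, stiffness and surface proteins may differ. The line with larger exosomes could lose more and appear no larger, reproducibly and with a clean blank.

I would therefore make one change before choosing. Measure the same batches by cryo-electron microscopy, about 100 intact vesicles each, and select the producer from those diameters, which are free of distortion by the monolayer.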